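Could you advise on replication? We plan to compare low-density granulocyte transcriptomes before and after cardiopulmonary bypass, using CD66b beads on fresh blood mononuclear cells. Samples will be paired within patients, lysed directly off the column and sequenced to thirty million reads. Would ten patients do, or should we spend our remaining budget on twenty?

Before choosing a number, notice that one surface protein defines your cells on both sides of a major inflammatory event. Identifiers often prove less exclusive once they meet a wider range of material. Mycologists see this with a supposedly specific PCR for *Verticillium dahliae*, which also detects a similar-looking fungus, though nobody knows why.

If your beads likewise admit a second population after surgery, its transcripts will appear to be induced in granulocytes. More patients would only make that mistake more convincing.

In sepsis, CD66b selection can bring CD66b-low CD14⁺ monocytic cells along with CD66b-high granulocytes, and CD66b purity counts both. I can only suspect it after bypass, so fund a pilot first. Hold back cells before lysis at both time points and plot CD66b against CD14. If monocytic cells appear, deplete CD14⁺ cells before selection and recheck. Calculate your sample size from the variation in those verified preparations, and budget for CD14 staining of every later sample.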